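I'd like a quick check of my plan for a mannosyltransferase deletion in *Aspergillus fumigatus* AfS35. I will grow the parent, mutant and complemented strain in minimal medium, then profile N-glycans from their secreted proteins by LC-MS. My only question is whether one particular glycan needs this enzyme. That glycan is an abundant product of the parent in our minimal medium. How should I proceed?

Go ahead in minimal medium. A medium conceals a defect when the parent itself fails to show the relevant glycans there, as happens with the Och1-dependent glycans of AfS35. Your parent already makes the target in this medium, so its loss would be visible and a rich broth is unnecessary.

Grow the three strains together, and analyse equal amounts of secreted protein alongside a medium blank. If the glycan is absent from mutant and blank, and is restored in the complemented strain, report that it depends on your enzyme.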